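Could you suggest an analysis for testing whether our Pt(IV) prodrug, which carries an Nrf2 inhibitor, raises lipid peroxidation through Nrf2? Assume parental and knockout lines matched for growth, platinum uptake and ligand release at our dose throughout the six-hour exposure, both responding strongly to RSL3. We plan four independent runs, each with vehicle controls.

You needn't fear that the knockout is already at the assay's limit, given its RSL3 response. What catches my eye is a deletion that could affect the processing of a drug as well as its target. That misleads when the mutant generates less active compound: slower Pt(IV) reduction would withhold both payloads and make Nrf2 look too important. Experience differs among labs, so it's something to check for each compound and cell pair. But it requires unequal delivery, and your lines match in both uptake and release over the relevant period.

Use the standard analysis. Fit log peroxidation against genotype, treatment and their interaction, with run as a block. Show the baselines, the fold changes and the interaction's confidence interval. If the knockout loses the response, report that as supporting Nrf2 dependence.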